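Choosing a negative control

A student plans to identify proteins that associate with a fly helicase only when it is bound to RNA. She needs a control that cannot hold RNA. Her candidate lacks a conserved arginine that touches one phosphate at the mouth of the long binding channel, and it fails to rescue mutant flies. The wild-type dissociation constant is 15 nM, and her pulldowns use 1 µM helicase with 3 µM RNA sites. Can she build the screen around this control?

Probably not. The channel's other contacts may keep recovery close to wild type, however sick the flies are. With RNA in excess, estimate the bound fraction as free sites divided by the sum of free sites and the dissociation constant. About 2 µM of sites remain free here, so even tenfold weaker binding leaves over 90% bound before washing. Because such mutants behave differently across laboratories, she should first compare both proteins using her own beads and washes. If binding persists, she should remove several contacts, confirm folding and test again.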